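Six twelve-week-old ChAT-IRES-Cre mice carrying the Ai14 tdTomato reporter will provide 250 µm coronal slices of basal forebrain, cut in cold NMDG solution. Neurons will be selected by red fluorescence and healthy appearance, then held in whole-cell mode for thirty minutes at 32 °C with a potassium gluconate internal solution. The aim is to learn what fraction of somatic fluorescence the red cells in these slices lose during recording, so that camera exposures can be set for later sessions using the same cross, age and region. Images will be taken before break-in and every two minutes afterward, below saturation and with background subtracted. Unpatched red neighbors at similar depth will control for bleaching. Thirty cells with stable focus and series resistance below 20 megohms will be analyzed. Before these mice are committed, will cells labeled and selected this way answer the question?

The tdTomato made from Ai14 is a soluble protein of about 54 kilodaltons, so it can leave through the pipette. A soma holds a few picoliters and the pipette about a million times more, so what leaves will not return. For a protein this size and an access of 10 to 20 megohms, I estimate exchange over tens of minutes, whereas replacing the cell's supply should take many hours. I therefore expect real dimming, which is the very loss these sessions are meant to measure. Images every two minutes should resolve it, and a plateau is unnecessary for setting exposures over thirty minutes.

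Could something else pass for that loss? Saturation would hide the early decline, background would distort the fraction, and focus drift would mimic fading, but the design covers all three. Sixteen or so exposures should bleach little, and the unpatched neighbors will show how much. For choosing exposures I want the total decline in patched cells, with the neighbors telling me how much gentler illumination might save.

Are all the red cells cholinergic? The reporter stays on permanently after recombination, so some could have expressed ChAT only earlier in development. That would matter for a claim about cholinergic physiology. Here, though, the population of interest is simply the red cells, and later sessions will draw on the same cross, age and region. Choosing healthy cells with good access is appropriate too, since those are the ones anyone will record from later.

I do expect small cells with low series resistance to fade faster than large cells with poorer access. Thirty cells from six mice should show that spread well enough for a camera setting, which only has to keep bright cells below saturation at the start and dim ones above noise at the end.

I cannot predict the fraction lost with any precision, but I am confident that cells labeled and selected this way will reveal it. I would commit the six mice and proceed as planned.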